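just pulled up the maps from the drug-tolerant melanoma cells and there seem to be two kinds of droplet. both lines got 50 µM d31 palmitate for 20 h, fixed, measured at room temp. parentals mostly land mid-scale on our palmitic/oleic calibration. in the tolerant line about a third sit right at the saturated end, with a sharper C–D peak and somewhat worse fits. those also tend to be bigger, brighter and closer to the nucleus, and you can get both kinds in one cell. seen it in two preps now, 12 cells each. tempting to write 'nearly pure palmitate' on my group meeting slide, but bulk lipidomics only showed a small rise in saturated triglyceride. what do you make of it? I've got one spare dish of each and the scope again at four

My bet is that those droplets are more ordered, in a way your calibration can't match. Palmitic/oleic standards can mix unevenly and miss the band shape of ordered droplets, so an end-of-scale score with a poor fit doesn't mean pure palmitate. Modest enrichment with partial crystallisation at room temperature would fit your lipidomics. They could also be much richer in palmitate, with bulk averaging hiding it.

1. Before four, compare C–D area and the 1655 cm⁻¹ band against the 1745 cm⁻¹ ester band in both kinds. Substantial 1655 signal rules out nearly pure palmitate. Check the residuals too, since a sharp component on a broad one suggests two phases, and compare size-matched droplets to exclude a brightness effect on the fit.

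2. Today or later, dry DOPC/DPPC-d62 phospholipid mixtures from chloroform at 0:1 to 8:1, record them and refit your existing maps. These should match ordered droplets better, so check that the residuals shrink. The score still reflects order rather than composition.

3. At the scope, measure about ten droplets of each kind, warm to 37 °C for 15 minutes, and remeasure, with parentals as the control. If they stay sharp, go higher as the hardware allows, since tripalmitin melts around 65 °C. Abrupt broadening and a falling score show that phase was inflating it.

4. If the spares are still alive, measure at 37 °C before any cooling, which tests whether the order exists in culture.

Without a heater, spend the slot on longer fingerprint spectra of both kinds within the same cells.

For the slide, I'd write "Tolerant cells contain a droplet subpopulation with more ordered chains (fixed, room temperature, two preps)."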